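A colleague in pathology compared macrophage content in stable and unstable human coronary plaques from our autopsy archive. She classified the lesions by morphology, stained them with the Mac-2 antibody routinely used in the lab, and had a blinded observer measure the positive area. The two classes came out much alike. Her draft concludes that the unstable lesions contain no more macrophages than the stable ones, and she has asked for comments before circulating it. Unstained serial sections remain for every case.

The scoring was careful, but the conclusion assumes that Mac-2 finds the same proportion of macrophages in both classes. Its target, galectin-3, is absent from a sizeable share of macrophages in human coronary plaques, and that share tends to be larger in unstable lesions. An excess of macrophages there could go unseen, even by a blinded observer.

The essential revision is to measure the total with CD68 on the remaining sections. I would do the work in this order.

1. Label CD68, galectin-3 and nuclei together, or use neighbouring sections if double labelling is impractical. Make CD68 content the primary comparison.
2. Count the full extent of the plaque in three to five sections per case, since selected fields may misrepresent the mixture of cells.
3. Divide the number of cells bearing both markers by the number bearing CD68. Give this fraction, f, its own panel, with one value per case, as it describes phenotype.
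4. Multiply the unstable-to-stable Mac-2 ratio by f(stable)/f(unstable). The answer should lie near the CD68 ratio. Treat it only as a cross-check, since stained area and cell number are different quantities.
5. Assess how much CD68 coincides with smooth muscle actin. Smooth muscle cells can gain CD68 and lose actin, so the paper should acknowledge that these stains cannot settle cell origin.
6. Support any statement about stability with measurements of collagen, smooth muscle and necrotic core.

She should obtain f from her own cases. Existing estimates rest on few specimens, and her antibody and threshold may give different values.

If further staining proves impossible, the draft can say that Mac-2-positive area was similar between classes. It must then add that total macrophage content was not established.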